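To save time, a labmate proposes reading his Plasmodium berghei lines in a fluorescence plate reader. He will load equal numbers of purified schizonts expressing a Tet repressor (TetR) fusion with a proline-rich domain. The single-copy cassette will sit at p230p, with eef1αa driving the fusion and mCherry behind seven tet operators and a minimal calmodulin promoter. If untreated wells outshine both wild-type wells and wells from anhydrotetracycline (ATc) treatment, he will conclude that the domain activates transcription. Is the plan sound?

The plan would show that the reporter is regulated, but it would not show that the proline-rich domain does anything. In schizonts carrying this cassette design, TetR with no activation domain can give about as much mCherry as a fusion that ATc shuts off. That fluorescence comes from the parasites, so a plate reader collects it just as a cytometer does. Wild-type wells account only for background, and treated wells lose the contribution of TetR and the domain together, because the drug releases the whole fusion.

I would revise the work as follows, with the first step mattering most.

1. Build a line that expresses TetR alone from eef1αa, with the identical reporter, as a single copy at p230p. Clone it and the fusion line by limiting dilution.
2. Keep the wild-type wells, and add no-operator and constitutive reporter controls. The no-operator line cannot replace TetR alone, because the baseline is not operator-independent leak.
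3. For each line, give infected mice 0.2 mg/ml ATc in light-protected 5% sucrose water for 36 hours, and keep an untreated group.
4. Culture the parasites for 14 to 24 hours with or without 1 μg/ml ATc, matching their earlier treatment.
5. Purify schizonts on Nycodenz, count them and load equal numbers at comparable maturity. A well reports total fluorescence, so unequal loading would look like a difference in output.
6. Read all lines on one plate at one gain, and subtract the wild-type background.
7. Run three independent experiments, and compare the untreated fusion with untreated TetR alone, using one mean per line from each experiment.

Should the two lines tie, the domain is unproven rather than inactive, since an active fusion could be less abundant than TetR alone. He should start the extra transfection now, and call the domain an activator only if its untreated wells significantly exceed the untreated TetR-only wells.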